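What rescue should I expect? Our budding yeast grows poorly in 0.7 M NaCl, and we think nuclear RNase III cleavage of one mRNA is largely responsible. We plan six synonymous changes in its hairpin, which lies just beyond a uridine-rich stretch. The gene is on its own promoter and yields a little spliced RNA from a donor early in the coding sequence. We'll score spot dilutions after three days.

Your prediction rests on an edit doing exactly one thing. But bases chosen to be meaningless to one reader of a message may mean something to another, and closing one exit can open a second.

The second reader here is the spliceosome. You have a working donor and a pyrimidine-rich tract, so your changes might provide the acceptor. If they do, expect some rescue, but probably less than blocking cleavage alone would give, because newly spliced RNA is probably destroyed. You would underrate the nuclease despite a blot showing no cutting. With evidence from only one gene, I can't offer odds or a correction factor.

A synonymous allele can trade one decay signal for another, so read the edited sequence with its flanks before ordering it. Avoid any new run of pyrimidine, adenine, guanine after that tract. Build a small in-frame deletion at the hairpin tip as well, and verify protein function and loss of cleavage. Then spot both alleles and wild type, each with and without a disabled donor. Suspect added splicing if the substitution trails the deletion, catches up once the donor is gone, and the donor mutation alone does little. In that case, rely on the deletion, once RT-PCR shows it has no new junctions.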